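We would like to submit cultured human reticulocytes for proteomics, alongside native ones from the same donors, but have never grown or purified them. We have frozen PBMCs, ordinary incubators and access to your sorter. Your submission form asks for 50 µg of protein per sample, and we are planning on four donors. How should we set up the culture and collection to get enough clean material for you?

Grow erythroblasts directly from the PBMCs, differentiate them, and sort the enucleated cells. Aim for 5 to 10 million reticulocytes per sample. At roughly 20 to 30 pg of protein each, that covers 50 µg with losses. Pilot one donor first, allowing about four weeks.

- Thaw 50 million PBMCs and culture at 2 million per mL in StemSpan with SCF (50 ng/mL), EPO (2 U/mL), IGF-1 (40 ng/mL), IL-3 (10 ng/mL) and dexamethasone (1 µM), at 37°C and 5% CO2.
- Feed every two days. Once erythroblasts dominate, drop IL-3 and keep them below 1 million per mL until about day 14.
- Wash into human plasma-like medium (HPLM) with 2% human serum, EPO (3 U/mL) and holotransferrin (500 µg/mL). Feed on days 3 and 6 and harvest around day 8. HPLM can give more cells and roughly twice the enucleation of IMDM by then, which shortens the sort.
- Sort viable CD235a-positive, Hoechst-negative, thiazole orange-positive cells.
- Native reticulocytes require fresh blood, so arrange 30 to 50 mL per donor. Remove leukocytes, enrich with CD71 beads, and sort with the same gates.
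- Wash three times in protein-free PBS, count, and freeze pellets at −80°C.

HPLM is less established, so also run part of the pilot for 8 to 12 days in IMDM with 5% AB plasma, the same EPO and transferrin, insulin (10 µg/mL) and heparin (3 U/mL). Use whichever gives more reticulocytes per erythroblast seeded for all four donors.

If the pilot expands poorly, start from selected CD34 cells. If sorting is too slow, leukoreduction filters remove nucleated cells and free nuclei in bulk.

Hemoglobin will dominate these samples, so tell us beforehand if you want membrane proteins. Ghost preparations need at least ten times more cells.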